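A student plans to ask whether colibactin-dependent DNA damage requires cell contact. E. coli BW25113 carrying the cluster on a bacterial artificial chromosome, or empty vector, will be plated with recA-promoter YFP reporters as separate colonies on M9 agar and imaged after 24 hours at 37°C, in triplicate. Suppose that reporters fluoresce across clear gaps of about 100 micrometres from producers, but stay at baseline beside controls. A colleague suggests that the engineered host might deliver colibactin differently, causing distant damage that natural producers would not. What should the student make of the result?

The telling detail is the clear gap: 100 micrometres is roughly fifty cell lengths, so something must have crossed the agar. Could the engineered host be responsible? It would need a release route that natural producers lack. Yet BW25113 is also E. coli, and the low-copy construct supplies the cluster's own synthesis, transport and activation machinery. Strain background could shift output, and therefore range, but there is little reason to expect a new delivery mechanism. The quiet reporters beside empty-vector colonies also tie the signal to the cluster. The student should conclude that colibactin-dependent DNA damage, as read by recA induction, does not require cell contact under these conditions.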